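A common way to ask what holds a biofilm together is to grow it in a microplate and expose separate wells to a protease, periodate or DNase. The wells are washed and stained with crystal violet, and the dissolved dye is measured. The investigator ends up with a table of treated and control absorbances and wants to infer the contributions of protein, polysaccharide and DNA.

Each reading arises from material surviving the wash and then binding dye. Write A ≈ b + kMq, where b is background, k an optical constant, M retained biomass and q dye bound per unit biomass.

Measure b in cell-free wells for each condition, and give controls the reagent's complete buffer. Subtracting and dividing cancels k:

R = (treated A − its b)/(control A − its b) ≈ (treated M/control M) × (treated q/control q).

Reading R as the fraction remaining assumes that q is constant. However, protease or periodate may loosen an established layer without detaching it. If M holds steady while q rises, R exceeds one despite successful cleavage. Such increases occur, although this explanation is unproven.

Cutting the scaffold instead lowers M. Thus, R below one with DNase alone points toward extracellular DNA. That outcome is possible even for a 48-hour lactic acid bacterial biofilm in salty spent broth.

Test R in both directions for each strain. Then estimate the biomass ratio independently by confocal biovolume. Dividing R by that ratio gives a rough estimate of the change in dye binding.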